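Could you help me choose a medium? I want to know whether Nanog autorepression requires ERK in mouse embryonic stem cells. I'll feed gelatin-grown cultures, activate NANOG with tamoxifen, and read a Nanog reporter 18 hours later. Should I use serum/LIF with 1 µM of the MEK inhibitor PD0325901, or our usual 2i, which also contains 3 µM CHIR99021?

Either way, you're counting an inhibited activity as absent, and whatever survives can make that activity look unnecessary. In bacterial CRISPR interference, supposedly inactive guides still repress mildly, enough to alter stress tolerance when the gene is dosage-sensitive.

Here, leftover ERK could sustain repression and suggest independence. With CHIR present, phosphorylated ERK (pERK) can return from about 8 hours after feeding, so 2i can't be assumed ERK-off.

Use PD alone in serum/LIF, which can hold pERK down for 24 hours and abolish the autorepression that persists in 2i. Adapt cells for two passages, and pair induced with uninduced cultures. Results differ between labs, so blot pERK and total ERK in both media at 1, 4, 8, 12, 16 and 24 hours.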